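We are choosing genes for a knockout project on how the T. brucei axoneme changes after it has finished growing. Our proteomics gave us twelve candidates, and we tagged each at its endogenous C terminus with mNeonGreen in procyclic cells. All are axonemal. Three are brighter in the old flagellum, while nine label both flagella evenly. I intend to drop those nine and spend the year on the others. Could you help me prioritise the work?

Keep the nine for now, because your filter could discard the very proteins you want. A C-terminal fusion can reach the axoneme correctly yet lose the native preference for mature flagella. Loss of the gene's regulatory 3′ UTR and interference with binding partners are both possible causes. The evidence covers very few proteins, so I cannot predict whether any of yours are affected.

Spend your first weeks retagging the candidates N-terminally with mNeonGreen, preserving each 3′ UTR, and start with the nine. In cells with two flagella, measure fluorescence per unit length above background and divide the posterior, new flagellum's value by the old one's. Graph this against new flagellum length for each construct, setting aside barely detectable signals.

Give top priority to candidates that favour the old flagellum with both tags. Restore to the shortlist any that do so only with the N-terminal tag, and verify those with an antibody in unmodified cells, as that tag could also be responsible. Demote a candidate once both fusions give ratios close to one. Then begin the knockouts.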